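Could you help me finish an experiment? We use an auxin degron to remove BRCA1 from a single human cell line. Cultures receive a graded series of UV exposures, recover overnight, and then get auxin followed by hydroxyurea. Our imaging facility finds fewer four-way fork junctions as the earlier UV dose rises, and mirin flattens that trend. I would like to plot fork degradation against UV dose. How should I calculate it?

Build that curve from DNA fibers, measuring nascent-tract loss during hydroxyurea at each UV dose. Then count junctions across the series with both auxin and mirin omitted, so that BRCA1 protects whatever reverses.

Subtracting your existing curves could mislead. Mirin also reduces visible gaps behind forks and might divert repriming forks into reversal, so recovered junctions need never have been destined for digestion. That diversion remains hypothetical.

Wherever mirin rescues both shortened tracts and junctions, infer degradation. Wherever tracts stay intact and junctions decline even with BRCA1 present, favor reduced formation.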